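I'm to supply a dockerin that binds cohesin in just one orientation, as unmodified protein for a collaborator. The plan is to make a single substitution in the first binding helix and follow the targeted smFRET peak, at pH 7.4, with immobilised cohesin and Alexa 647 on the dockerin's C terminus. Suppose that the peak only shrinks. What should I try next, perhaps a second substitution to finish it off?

I would be optimising a probe-bearing molecule and shipping a different one. Probes have size and charge, so they can favour some molecular surroundings over others. I remember that the fluorescent lipid Rhod-DOPE, supposedly a surface marker, tracks the volume of mRNA nanoparticles when premixed, probably because its charge pulls it into the core.

My dye gets two sets of surroundings, one per orientation, and even at a terminus it can penalise just one. If I add substitutions until the peak disappears, I may stop where the dye is doing much of the work. Labelled wild type could show both peaks throughout, and my collaborator could receive protein that mostly binds the "eliminated" way.

So the next step is a second assay. Provided that my two orientations differ mechanically, I'll set up single-molecule pulling with site-specific tethers, classify whole traces, and check that the fractions hold across pulling speeds. Then I'll measure each candidate mutant with and without dye, since the two effects needn't add. Unlabelled mutant against unlabelled wild type will tell me what the substitution achieves, and whether I need another.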